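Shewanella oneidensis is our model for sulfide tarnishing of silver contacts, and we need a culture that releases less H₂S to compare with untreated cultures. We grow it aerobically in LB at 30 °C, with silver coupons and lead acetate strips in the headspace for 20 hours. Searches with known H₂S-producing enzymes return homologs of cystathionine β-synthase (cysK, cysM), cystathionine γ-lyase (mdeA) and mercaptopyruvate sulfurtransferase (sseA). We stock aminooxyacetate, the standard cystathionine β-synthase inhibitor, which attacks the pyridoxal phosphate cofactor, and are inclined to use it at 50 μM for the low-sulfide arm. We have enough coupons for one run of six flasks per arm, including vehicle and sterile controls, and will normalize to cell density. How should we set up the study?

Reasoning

Do those search hits mean that a cystathionine β-synthase inhibitor will lower sulfide? CysK and CysM are related to that enzyme, but in bacteria they are cysteine synthases, which normally join sulfide to O-acetylserine. They consume H₂S. Inhibiting them could therefore remove a sink and leave release unchanged or even higher. In aerobic LB, which is rich in peptides, the likely source is breakdown of sulfur amino acids, chiefly by MdeA, with a contribution from SseA.

Would aminooxyacetate block those routes as well? It might, because MdeA uses pyridoxal phosphate, as does the transaminase that supplies SseA. But it would then be inhibiting both production and consumption, and I cannot predict the balance at 50 μM. It also forms oximes with pyruvate and other carbonyl compounds, so the active dose may fall over 20 hours. That makes it an unreliable basis for the only coupon run.

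Could inhibition of other transaminases simply slow growth? LB supplies amino acids, which softens that effect, and normalizing to density handles modest differences. It would not rescue an arm in which sulfide release had moved the wrong way. Could the inhibitor tarnish silver directly? It contains no sulfur and stays in the liquid, while the coupons hang above, so I can dismiss that.

What about the lead acetate strips? They capture H₂S and so compete with the silver, but identical strips in every flask should reduce exposure in both arms without reversing their order. They also let me compare cultures without spending any coupons.

I would build the low-sulfide arm around propargylglycine, which inactivates γ-lyases such as MdeA, because aminooxyacetate carries a real risk of giving equal or greater tarnish. I am fairly sure MdeA is the better target, but less sure of the dose required. So first run a few concentrations against vehicle using strips alone, and commit the six flasks per arm with silver only once a dose clearly lowers 20-hour sulfide release while leaving growth comparable.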